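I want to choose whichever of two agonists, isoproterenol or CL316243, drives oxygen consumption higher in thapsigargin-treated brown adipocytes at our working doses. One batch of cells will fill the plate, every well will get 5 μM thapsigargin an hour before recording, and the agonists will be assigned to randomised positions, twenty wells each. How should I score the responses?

Edge effects are the usual concern on such plates, but your randomisation keeps them from systematically favouring either agonist.

Your baseline will be recorded under a drug, and a reference that treatment has displaced can distort whatever is measured from it. Thapsigargin can increase resting adipocyte respiration without increasing the peak, making responses look falsely inhibited beside vehicle controls. That requires the groups to have differently shifted baselines, however. Yours all receive the same pretreatment, so any shift takes the same amount from both scores and cannot change their order.

Use the ordinary calculation. Average the last few readings before the agonist, subtract that from each well's peak, and compare the group means. Report the difference with its confidence interval, and choose the agonist with the larger rise.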